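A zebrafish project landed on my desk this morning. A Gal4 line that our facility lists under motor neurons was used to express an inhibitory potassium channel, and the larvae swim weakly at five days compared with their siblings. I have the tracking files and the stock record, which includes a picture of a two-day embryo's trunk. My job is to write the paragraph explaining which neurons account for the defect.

That picture cannot tell me what was silenced at five days. The line might also reach interneurons or hindbrain cells, which could equally affect swimming. I need a UAS nuclear reporter in identically reared five-day larvae. Scoring spinal cord and brain separately, I will identify cell types by independent markers and position. For each type, labeled cells over total cells gives coverage. Labeled motor neurons over all labeled cells gives specificity. My paragraph will name every substantially labeled population until a narrower, verified driver shows which ones matter.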